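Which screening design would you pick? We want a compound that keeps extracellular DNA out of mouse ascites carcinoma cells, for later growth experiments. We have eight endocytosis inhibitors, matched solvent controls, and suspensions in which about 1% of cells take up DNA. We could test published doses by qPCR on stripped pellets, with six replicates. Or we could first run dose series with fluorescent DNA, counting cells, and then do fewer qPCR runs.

People will ask about solvent effects, but your matched controls cover those. What separates the designs is whether you see the subpopulations before adding them together. Once they're summed, a loss in one is indistinguishable from no change if another gains. Splicing measurements have a comparable trap: faster intron removal can leave the expected RNA gradient invisible, probably because the removed pieces hang around and supply the reverse gradient.

Your loss would be in the rare competent cells, and your gain could come from any of the others. In this carcinoma, methyl-β-cyclodextrin and chlorpromazine can push the pellet's signal up roughly 5- to 30-fold despite DNase and protease, apparently by damaging membranes. Much milder leakage could simply cancel inhibition. Six replicates would then agree in rejecting a compound that might work at a lower dose.

Take the second design. Published doses may not transfer, since a drug that lowers the signal in one cell type can raise it in another. Include nystatin and cytochalasin D, and treat any increase in the DNA-positive fraction as a warning. Add an impermeant dye during DNA exposure, which should identify leaky cells. At equal DNA per cell, just 1% newly leaky cells would conceal a complete block, so aim far below that, and lower still if they're brighter. Take only the passing doses on to DNase, proteinase K and qPCR, and pick a compound that reproducibly reduces internalized DNA.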